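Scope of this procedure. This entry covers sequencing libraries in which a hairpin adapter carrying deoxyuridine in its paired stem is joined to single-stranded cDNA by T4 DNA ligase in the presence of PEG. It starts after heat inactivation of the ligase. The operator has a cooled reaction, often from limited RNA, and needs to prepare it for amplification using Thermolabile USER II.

1. Column-purify the ligation before adding USER II, even when material is scarce. Otherwise only about a tenth of the ligated product is cleaved. Choose silica that binds short single strands, and expect a loss of roughly 10%, possibly more at trace levels.
2. Digest the eluate in 20 µL of 1× CutSmart with 2 U of enzyme for 15 minutes at 37°C. Fresh buffer after cleanup allows most hairpins to open for PCR.
3. Clean up again to remove the released fragments.
4. Verify cleavage on a ligated, heated mimic, because free adapter gives false reassurance.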